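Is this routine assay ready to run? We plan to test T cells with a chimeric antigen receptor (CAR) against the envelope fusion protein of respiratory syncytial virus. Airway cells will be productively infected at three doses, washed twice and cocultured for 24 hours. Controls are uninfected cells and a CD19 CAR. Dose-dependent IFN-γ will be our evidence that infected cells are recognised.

Your evidence is a sum of everything that stimulates the receptor, yet you intend to label it with just one stimulus. Sums like that run high when a second contributor accompanies the first and disappears with it in the controls. In EEG work, for instance, asking people to rate a slowly changing sound adds peaks to the brain signal's spectrum. Add up all the peaks as "hearing" and you may mostly be measuring the rating task.

What accompanies your infected cells is free virus bearing the same fusion protein. Washing won't remove particles released afterwards, and both controls should stay negative whichever form the CAR sees. You could therefore credit it with more cell recognition than it has.

Cell-free virions can activate a CAR against mouse cytomegalovirus glycoprotein B. For yours that is only a suspicion, but make two additions before running. First, set up 50,000 T cells without airway cells, with purified virions at zero and 0.5–8 infectious units per cell, and collect at 24 hours. Include CD19-CAR and non-transduced cells, with anti-CD3/CD28 as a positive control. If only your CAR responds to virions, the coculture curve is ambiguous. Second, rest the claim about cells on staining of unpermeabilised targets together with specific lysis.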